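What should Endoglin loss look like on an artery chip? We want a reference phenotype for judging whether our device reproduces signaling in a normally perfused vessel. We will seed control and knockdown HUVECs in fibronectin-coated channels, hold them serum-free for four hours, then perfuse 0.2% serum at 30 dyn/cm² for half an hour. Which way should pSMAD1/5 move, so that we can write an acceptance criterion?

**Best answer:** Your device is meant to imitate a well-supplied tissue, yet its fluid leaves out nearly all of one input. When a signaling molecule is rare, a protein that collects it for a receptor can determine whether cells respond at all. When it is abundant, the receptor may manage alone.

Here the collector is Endoglin, the receptor is ALK1, and the input is serum-borne BMP9 and BMP10. Blood carries about 0.5–15 ng/mL BMP9, and your 500-fold dilution takes that below the roughly 50 pg/mL needed for a half-maximal response. This is probably why knockdown weakens induction under your protocol. Adopt that as the standard and you could reject a chip run under more realistic conditions.

There are really three phenotypes. The 30-minute response is blunted in 0.2% serum, but shows no detectable defect in 20%. After 24 hours in 20%, knockdown cells have more pSMAD1/5 than controls, at both low and high shear. That reversal is a known behavior of HUVECs which the dilution arithmetic wouldn't predict.

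These patterns haven't been confirmed in vessels, so call yours a culture benchmark. To establish it, omit starvation and keep all channels, including static ones, in M199 with 20% fetal calf serum, growth supplement and heparin. Run 1 and 30 dyn/cm², ramping up gradually for long high-shear runs, and write separate criteria for 30 minutes and 24 hours.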